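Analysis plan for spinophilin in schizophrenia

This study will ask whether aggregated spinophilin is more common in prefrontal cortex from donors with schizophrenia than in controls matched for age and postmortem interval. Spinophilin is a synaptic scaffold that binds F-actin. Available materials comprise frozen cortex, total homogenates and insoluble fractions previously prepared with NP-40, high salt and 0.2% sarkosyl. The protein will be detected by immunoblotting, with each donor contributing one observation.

A quick comparison of the existing fractions could give the wrong direction of effect. They probably contain abundant actin-bound spinophilin, whose loss could conceal an increase in rare aggregates.

The primary outcome will therefore come from new, stringent pellets, washed sequentially with Triton, dense sucrose, salt with DNase, and 0.5% sarkosyl. Before study samples are processed, conditions will be adjusted on pilot cortex until actin is undetectable and a known aggregate is still recovered. Both criteria must be met.

Homogenate and both pellets will be blotted for every donor. Stringent bands will be quantified where possible. Otherwise, a blinded reader will record presence or absence, and proportions will be compared by Fisher's exact test.

We will correlate stringent positivity with mild-pellet intensity, overall and within each diagnosis. A negative correlation with unchanged totals will support, but not establish, movement from a functional to an aggregated pool.

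Evidence for such reversals is limited to another protein, so none is assumed. Because stringent washing loses some aggregates, an absent band will not exclude them.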